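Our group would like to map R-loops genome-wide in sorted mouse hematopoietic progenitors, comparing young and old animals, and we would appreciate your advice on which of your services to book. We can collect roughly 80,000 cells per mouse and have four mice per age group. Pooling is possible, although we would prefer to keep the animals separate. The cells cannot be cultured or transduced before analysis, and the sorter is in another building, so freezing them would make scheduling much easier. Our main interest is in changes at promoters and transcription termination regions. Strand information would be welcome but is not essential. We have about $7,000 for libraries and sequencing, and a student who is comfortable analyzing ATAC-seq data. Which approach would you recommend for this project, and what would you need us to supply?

I'd book R-loop CUT&Tag, using S9.6 or a recombinant hybrid sensor. It suits 80,000 cells, keeps mice separate and resembles ATAC-seq analytically. Standard DRIP-seq needs millions of cells.

Eight samples plus RNase H controls, at 10 to 20 million read pairs each, should fit $7,000, subject to a quote. Expect unstranded data and better coverage of promoters than terminators. Tn5 favors open chromatin, so trust only RNase H-sensitive peaks.

Please supply:

1. Each mouse's cells, slowly frozen in medium with 10% DMSO, in two aliquots for assay and control.
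2. Spare cells to pilot freezing and input before committing the cohort.
3. Counts, viability, sex, age and sorting gates, with ages balanced across sort days.

If terminators perform poorly in the pilot, consider low-input DRIP on pooled cells.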